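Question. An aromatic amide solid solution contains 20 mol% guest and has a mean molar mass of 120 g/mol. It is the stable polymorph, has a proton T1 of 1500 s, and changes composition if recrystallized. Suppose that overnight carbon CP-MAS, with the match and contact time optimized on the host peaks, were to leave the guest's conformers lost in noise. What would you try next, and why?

Model answer. Poor polarization transfer is the usual suspect, but transfer has already been optimized on this sample.

The limitation is how seldom the measurement can be repeated. When a system takes a long time to return to equilibrium, little noise is averaged away in a session. Here proton recovery permits about two scans an hour, so even four nights would merely double the signal-to-noise, and a real conformer could go unreported.

I would add a relaxation agent without solvent. Dry milling with copper(II) chloride can reduce T1 in such a solid to roughly a second without changing the polymorph, probably through spin diffusion to the copper.

After reserving some powder, I would mill 1.8 mg of anhydrous CuCl2 per 100 mg (1.6 mol%) at 30 Hz for 30 minutes. Diffraction before and after should show the same peak positions and no new phase or halo. I would then measure T1 by saturation recovery, rerun overnight at 1.3 times T1, and check the fitted populations against an undoped crystal's structure.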